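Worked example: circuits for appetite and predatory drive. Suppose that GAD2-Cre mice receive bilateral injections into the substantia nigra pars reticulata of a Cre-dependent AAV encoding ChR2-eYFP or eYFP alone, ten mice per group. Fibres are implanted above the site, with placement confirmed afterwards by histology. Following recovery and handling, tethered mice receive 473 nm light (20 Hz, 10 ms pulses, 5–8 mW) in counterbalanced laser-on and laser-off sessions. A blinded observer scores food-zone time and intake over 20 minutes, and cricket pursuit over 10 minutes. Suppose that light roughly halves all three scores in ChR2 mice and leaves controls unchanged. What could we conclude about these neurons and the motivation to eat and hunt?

Let's ask what our three scores physically require. The mouse must walk to the food, handle and chew it, and orient towards and chase a cricket. Each score depends on being able to move as well as on wanting the food.

Now we draw what we are stimulating. GABAergic neurons of the pars reticulata are a major output of the basal ganglia, inhibiting the motor thalamus, superior colliculus and brainstem locomotor regions. Their pauses help release movements, so driving them bilaterally should tend to suppress locomotion, orienting and mouth movements. They already fire tonically at tens of hertz, but our pulses can add synchronous spikes and fill those pauses.

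If these neurons had nothing to do with motivation, what would we see? A slowed mouse would reach the food less often, eat less and pursue less, while eYFP mice stayed normal. That is our result. Food-zone time could rise if a mouse stalled beside the food, but would fall if it started elsewhere and rarely arrived. The motor effect would need to be substantial to halve the scores, and at this site that is entirely plausible. Similar reductions across all three measures fit it well.

We could also suspect heating or distraction by the light, but the unchanged eYFP mice make those unlikely. They cannot control for motor suppression, because their neurons are never driven.

We can conclude that activating these neurons reduces feeding and pursuit, but we cannot conclude that it reduces the motivation to eat or hunt. General motor suppression is the likeliest explanation. We should track speed and immobility in an empty arena under identical stimulation, test coordination and food handling, and measure consumption with food within reach. A motivational claim would need reduced willingness to work for food at stimulation settings that leave those movements intact.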